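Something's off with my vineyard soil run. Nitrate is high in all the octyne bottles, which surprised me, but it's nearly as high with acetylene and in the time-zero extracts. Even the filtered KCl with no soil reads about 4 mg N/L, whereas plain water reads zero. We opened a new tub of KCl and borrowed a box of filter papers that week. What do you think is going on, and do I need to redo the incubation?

Your extraction is almost certainly adding nitrate or something that reads like it, and you may well not need to redo the incubation. The new KCl is my first suspect, since a trace impurity goes a long way at 1 to 2 M, with the borrowed filters close behind. A salt effect on the assay is also possible if your standards were made in water.

You can separate these in an afternoon. Run water, new KCl and an old or different lot of KCl, each filtered and unfiltered, in triplicate. If only the new KCl reads high unfiltered, replace the tub. If filtering raises the reading, centrifuge instead or prerinse the papers with clean KCl. If both lots read high unfiltered, suspect the assay and check it with standards made in KCl.

A consistent blank, which is likely with one batch of solution, cancels when you subtract time zero, so your rates survive. Calculate the change in each treatment, then compare octyne with acetylene. Since those read nearly alike, expect a small octyne-resistant rate, possibly below detection.

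Filter contamination tends to vary between sheets, so run six to eight full blanks to measure the scatter. If it rivals the changes you need to detect, re-extract any soil frozen at each time point using clean materials. Repeat the incubation only if you have none.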